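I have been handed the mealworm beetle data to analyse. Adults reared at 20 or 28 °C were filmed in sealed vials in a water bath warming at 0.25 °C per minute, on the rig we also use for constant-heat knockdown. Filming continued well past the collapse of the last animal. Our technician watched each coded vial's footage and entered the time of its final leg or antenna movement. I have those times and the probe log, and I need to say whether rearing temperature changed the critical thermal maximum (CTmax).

The usual approach is to take the temperature at the last recorded movement, and its flaw is that one false movement after coma makes the endpoint late. That matters when software decides what counts as movement. A noise threshold borrowed from constant-heat runs may let through bubbles, debris or flicker in warming water. CTmax can then come out too high, even if the same software misses faint twitches and scores static knockdown early.

Does that apply here? These times came from a person watching legs and antennae. No activity threshold was involved, so there was no step at which a passing bubble could be counted automatically as a beetle. Sharing a rig with the knockdown assays carries no calibration over. I have no reason to run dead beetles through a ramp or to describe these values as probably inflated.

I will go ahead as usual. I will match each time to the probe log, take that temperature as the beetle's CTmax, and compare the rearing groups, reporting the difference with its confidence interval.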